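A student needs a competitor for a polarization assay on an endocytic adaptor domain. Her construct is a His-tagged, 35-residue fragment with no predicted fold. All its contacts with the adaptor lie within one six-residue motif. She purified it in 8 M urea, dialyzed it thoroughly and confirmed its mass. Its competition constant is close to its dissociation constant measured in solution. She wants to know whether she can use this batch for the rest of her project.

The fragment binds through a single short motif, and that detail governs all three answers.

**1. When can denaturing purification harm an apparently disordered fragment?**

The risk arises when two separated motifs must bind together, especially a strong anchor and a much weaker motif. Local structure that positions them may fail to return once the denaturant is gone. The anchor then keeps overall binding respectable while the second pocket goes largely unfilled, although evidence for this is limited.

**2. Could that be happening here?**

No. There is no second motif to position and no separate anchor to conceal its failure. An isolated short motif generally takes up its bound shape as it meets its partner, so earlier exposure to urea should not matter. Her two constants describe the same contact, and they agree as expected.

**3. What should she do next?**

She should use the batch and keep her urea protocol. Routine care is enough: measure the fragment's concentration accurately and determine the probe's dissociation constant for each new adaptor batch.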